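A plasma amino acid assay is supposed to report what was circulating in the animal. Yet mouse blood that waits a couple of hours, even on ice, can lose most of its arginine, probably because an enzyme keeps converting it to ornithine. Tubes are affected unevenly, so no single correction works. In general, a sample that is still reacting records its wait as well as its source.

**Exercise**

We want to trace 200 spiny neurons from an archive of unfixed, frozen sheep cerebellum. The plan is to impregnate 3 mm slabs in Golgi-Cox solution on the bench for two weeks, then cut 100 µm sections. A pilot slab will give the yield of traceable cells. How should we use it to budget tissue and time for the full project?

**Solution**

The budget depends on a yield measured after a long hold, during which active enzymes can erode the starting material. The thawed slab corresponds to the blood and its neurons to the arginine. The pilot may therefore understate the obtainable yield, leading us to use up extra tissue on damaged cells. More replicates would only repeat the bias.

Blood can be spun immediately, whereas stain needs time to work, so the remedy differs. In unfixed, previously frozen human brain, warm impregnation allows self-digestion, and staining near 0 °C reveals about four times as many neurons as room temperature. Don't assume that factor for sheep. Pilot adjacent slabs from the same animal, one on the bench and one in chilled solution in ice water, both for 30 days. Count neurons and spines at matching depths. If cold wins, budget from its yield and schedule 30 days of ice replenishment, since two weeks leaves cold-stained spines underfilled. Allow for somewhat shorter visible dendrites.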